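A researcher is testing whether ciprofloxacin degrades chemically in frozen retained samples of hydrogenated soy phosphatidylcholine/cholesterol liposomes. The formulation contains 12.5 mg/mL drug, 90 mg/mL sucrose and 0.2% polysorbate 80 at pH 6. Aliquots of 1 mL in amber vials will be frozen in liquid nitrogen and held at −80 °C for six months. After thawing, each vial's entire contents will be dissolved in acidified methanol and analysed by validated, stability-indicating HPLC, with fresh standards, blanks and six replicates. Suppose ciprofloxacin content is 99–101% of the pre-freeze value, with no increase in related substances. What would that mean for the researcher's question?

The quantity being tested is the amount of chemically intact ciprofloxacin remaining after storage. The task is to decide whether anything between freezing and injection could give a result of 99–101% despite meaningful degradation.

First, consider where the drug ends up. Freezing and thawing can disrupt liposomes, even with sucrose present, and polysorbate may encourage leakage. Ciprofloxacin can also crystallise inside vesicles or precipitate outside them, since its solubility is limited near pH 6. These changes would matter for release behaviour. Here, however, the entire contents of each vial are dissolved in acidified methanol, which breaks up the bilayers and dissolves the protonated drug. Encapsulated, leaked and crystalline material all enter the same solution. Incomplete dissolution would lower recovery, which is the opposite of hiding a loss.

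Second, consider whether degradation could be masked. A product eluting under the parent peak would inflate the assay, but a validated stability-indicating method is designed to exclude that. A product that escaped detection would still leave a deficit in the parent. Water loss could concentrate a sampled portion, but cannot increase the amount recovered from a whole vial. Fresh standards prevent parallel deterioration of the reference, and six replicates limit random error.

Third, check that the outcome is chemically plausible. Ciprofloxacin is sensitive to light but resistant to hydrolysis under mild conditions, and these samples are in amber glass. Solutes concentrate and pH may shift as ice forms, but liquid nitrogen makes that interval brief. At −80 °C the concentrated sucrose phase is a glass with very little molecular mobility, and the saturated phospholipid offers little source of peroxides. Negligible reaction is the expected result.

The unchanged content and unchanged related substances therefore answer the question directly. The researcher can conclude with high confidence that ciprofloxacin undergoes no detectable chemical degradation in this formulation over six months at −80 °C, including the freeze and thaw, within the precision of the assay. No further experiment is needed.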